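Five minutes of rest between shocks may not return a fly to its starting state. When voltage is raised stepwise to find a seizure threshold, weak early shocks can apparently suppress later seizures, possibly by depleting synaptic vesicles. More generally, earlier exposure can blunt the very response being measured.

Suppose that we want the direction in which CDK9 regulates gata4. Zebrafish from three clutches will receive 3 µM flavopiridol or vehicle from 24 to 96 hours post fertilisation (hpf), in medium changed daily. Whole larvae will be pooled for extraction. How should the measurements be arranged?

The first days of drug correspond to the early shocks, and the last dose meets an animal already altered by them. The mechanisms may differ, but we should suspect weakened inhibition.

Indeed, phosphorylation of CDK9's target, polymerase II Ser2, can return to normal by 96 hpf despite fresh drug. Cdk9 protein rises and gata4, initially reduced, overshoots, making CDK9 look like a repressor. Checking activity alone is insufficient, because in human cancer cells given other CDK inhibitors, a transcript can rebound while phosphorylation remains low.

Measure both gata4 and phospho-Ser2 within the first few hours, at intervals and at harvest, each against same-age controls. Infer direction from the earliest clearly inhibited sample, and treat any later reversal as possible rebound.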